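Substances that stick to themselves can give weaker readings as their concentration increases. In nuclear magnetic resonance, a folded protein that gathers into large particles loses the signals from its rigid interior. Only floppy segments remain visible, so it seems unfolded until dilution and mild detergent disperse it.

Soap-like compounds offer another example. Their binding to bacterial lipids is tracked with a fluorescent probe, whose signal can rise and then sink as more compound is added, probably because mixed clusters capture the probe. In each case, the concentrated sample hides a real property.

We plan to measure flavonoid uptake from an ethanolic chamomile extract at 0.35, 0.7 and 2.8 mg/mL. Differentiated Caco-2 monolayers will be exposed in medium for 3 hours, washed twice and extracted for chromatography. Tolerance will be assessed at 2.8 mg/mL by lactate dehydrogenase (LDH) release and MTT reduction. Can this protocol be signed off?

The only sample examined for harm is the one most liable to clump, and clumping can mute a response. Here the hydrophobic constituents are the sticky material and leakage is the signal, so damage could be underestimated and uptake measured in injured cells. Unlike the spectroscopist, we cannot add detergent, which itself damages membranes.

Revise the protocol first. An ethanolic extract can look harmless at its top dose while causing detergent-like leakage at doses four to eight times lower. Precipitation is the suspected cause, though unproven.

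1. Test seven twofold doses from 0.044 to 2.8 mg/mL together, with constant ethanol and vehicle and full-lysis controls.
2. Read cell-free mixtures at 370 nm before and after brief centrifugation. Proportionally greater loss at higher doses indicates precipitation.
3. Calculate LDH release as 100 × (treated − vehicle) / (lysis − vehicle).
4. Accept only doses below the first to exceed 10%, even if MTT stays high.
5. Confirm tolerance by measuring LDH in the uptake wells themselves.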